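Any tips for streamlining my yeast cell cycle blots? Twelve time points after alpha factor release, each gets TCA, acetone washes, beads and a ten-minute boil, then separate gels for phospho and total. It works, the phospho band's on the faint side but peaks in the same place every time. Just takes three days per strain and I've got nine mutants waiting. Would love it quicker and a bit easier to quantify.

The biggest saving is to read phospho and total on one membrane with two-colour fluorescence, which halves your gels and gives a ratio within each lane. Your reproducible peak suggests the method is sound, so keep the TCA quench and trim around it.

1. Collect about 2 OD units per time point into cold TCA (10 to 20% final), pellet and freeze at -80°C. Stagger three strains a few minutes apart, with wild type each day.
2. Bead beat in 200 µl of 20% TCA in a multi-tube beater, recover the liquid and spin down the precipitate.
3. Skip the acetone. Respin, remove the last of the acid and resuspend in 100 µl of sample buffer, adding 1 M Tris base until it turns blue.
4. Heat for five minutes at 95°C and clear by spinning.
5. Use 26-well midi gels, which fit two time courses, a ladder and a pooled wild-type peak sample for comparing blots.
6. Transfer to low-fluorescence PVDF, image a total protein stain and block in a TBS-based buffer. Incubate with both primaries overnight, then detect phospho at 800 nm, where background is lowest, and total at 680 nm.

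The primaries need different host species or mouse isotypes. If both are rabbit, probe phospho first, strip and reprobe, checking the stripping with secondary alone. If fluorescence loses your faint band, use sensitive ECL on a digital imager for phospho. Alternatively, a gel with 25 to 50 µM Phos-tag can give the phosphorylated fraction from the total antibody alone, though it gets messy with many sites.

Before starting the mutants, split one peak sample between the old and new preps and run twofold dilutions to check recovery and linearity. Most sites tolerate boiling, but the odd one may lose signal in hot SDS, so include an unheated aliquot and drop the heating if its phospho band is stronger. Then plot phospho over total, relative to the pooled reference. Fix a few cells at every time point for budding counts or flow cytometry too, so you can tell slow release from delayed phosphorylation. Batched this way, a first pass through all nine should take about two weeks.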